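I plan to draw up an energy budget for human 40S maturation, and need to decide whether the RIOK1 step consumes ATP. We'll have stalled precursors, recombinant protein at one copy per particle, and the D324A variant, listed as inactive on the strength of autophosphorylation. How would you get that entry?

Your inactive variant was defined by a different reaction from the one you're counting. Things declared off often run a little, and a little is plenty when one event leaves a permanent result. In mouse lineage tracing, a drug-controlled switch can mark mammary cells for life during pregnancy without any drug, probably through leak.

Cutting rRNA is similarly permanent, so maturation with D324A could lead you to enter zero where the cost is one.

This mutant apparently splits ATP and stays on the subunit holding ADP and a phospho-aspartate. Neither rescue nor an absence of free phosphate would show that the step runs without catalysis. Run single-turnover reactions on particles with alpha-labelled ATP, using wild type, mutant and no added RIOK1. Denature them before separating the nucleotides, so that trapped ADP enters your total.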